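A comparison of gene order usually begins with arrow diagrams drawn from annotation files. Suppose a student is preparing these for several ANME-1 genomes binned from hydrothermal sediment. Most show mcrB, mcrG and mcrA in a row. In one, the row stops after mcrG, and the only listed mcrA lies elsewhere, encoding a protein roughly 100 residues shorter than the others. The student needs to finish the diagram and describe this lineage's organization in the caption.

Before drawing a relocated gene, examine the blank space after mcrG. Arrow diagrams show only called genes, and the beginning of a normal mcrA can sit unannotated at a contig end. The visible arrow may represent an additional, truncated copy, which some ANME-1 carry.

Run a six-frame search of that terminal DNA against a complete ANME-1 McrA, switching to nucleotide alignment if the stretch is tiny. Then inspect the shorter gene's surroundings. An internal position excludes clipping by a contig boundary, and XerC/XerD-type integrases on either side are the signature of the extra copy. Place this gene and any recovered fragment on a full-length reference. Shared positions with different flanks indicate two loci.

When both the fragment and the integrases are present, draw a probable mcrBGA operon with an assembly break, and draw the truncated gene separately. Where there is too little terminal sequence to search, mark the arrangement as unknown. Support for this layout comes only from a small set of binned genomes, so confirm it with long reads or PCR before making evolutionary claims.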